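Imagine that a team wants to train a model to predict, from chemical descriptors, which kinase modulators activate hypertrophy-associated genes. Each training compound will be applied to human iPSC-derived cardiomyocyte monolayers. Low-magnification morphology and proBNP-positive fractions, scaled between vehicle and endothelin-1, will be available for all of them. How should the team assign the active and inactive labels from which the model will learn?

Start with how a label arises. An image yields "active" only when a feature moves beyond background variation. Yet NPPA or NPPB can rise about two- to fivefold with no such movement, even with a working endothelin-1 control. This is established for protein kinase C modulators in one human line, and needs checking in a broader library.

Image negatives may therefore mix true inactives with moderate actives. A model trained on them would learn to predict visible change and could inherit the misses.

It follows that labels must come from the transcripts themselves. Run qPCR on both after 24 hours, since either can respond alone. For each gene and differentiation, calculate:

ΔCt = target Ct − mean Ct of ACTB and 18S

d = vehicle ΔCt − compound ΔCt

Across n independent differentiations, the upper fold-change limit is U = 2^(mean d + t × s/√n), where s is the standard deviation of d and t is Student's critical value for n − 1 degrees of freedom.

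As an unvalidated first rule, assign "inactive" only when U < 1.5 for both genes. Otherwise, assign "active" when either rises reproducibly, and withhold unresolved compounds from training.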